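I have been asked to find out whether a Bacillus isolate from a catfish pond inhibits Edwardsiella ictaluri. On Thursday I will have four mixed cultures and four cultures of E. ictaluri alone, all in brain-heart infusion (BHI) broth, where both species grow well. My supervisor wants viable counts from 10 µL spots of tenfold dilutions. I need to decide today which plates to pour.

My default would be plain BHI agar, but E. ictaluri can form uncountable patches on it. Peroxide in the agar is the likely reason, since crowded cells can clear it while lone cells fail. Worse, a catalase-positive Bacillus might rescue its neighbours, so I could undercount the controls most and miss real inhibition.

So every counting plate gets bovine liver catalase at 100 U/mL, which restores separate colonies. With a 2,000 U/mg powder, I need 50 mg per litre. I will dissolve it fresh, filter-sterilize it, add it to autoclaved agar cooled to 45–50 °C, and refrigerate the plates in the dark.

This fix rests on experience with one strain, so I will first spot ours with and without enzyme. I will also plate the Bacillus alone. If it looks similar or spreads, I will need selective agar, also with catalase, and must judge its recovery against nonselective catalase agar. Plain BHI could itself be failing.

Once counts stabilize at 30 °C, checking again at 48 hours, CFU/mL is mean colonies per spot × dilution factor ÷ 0.01.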